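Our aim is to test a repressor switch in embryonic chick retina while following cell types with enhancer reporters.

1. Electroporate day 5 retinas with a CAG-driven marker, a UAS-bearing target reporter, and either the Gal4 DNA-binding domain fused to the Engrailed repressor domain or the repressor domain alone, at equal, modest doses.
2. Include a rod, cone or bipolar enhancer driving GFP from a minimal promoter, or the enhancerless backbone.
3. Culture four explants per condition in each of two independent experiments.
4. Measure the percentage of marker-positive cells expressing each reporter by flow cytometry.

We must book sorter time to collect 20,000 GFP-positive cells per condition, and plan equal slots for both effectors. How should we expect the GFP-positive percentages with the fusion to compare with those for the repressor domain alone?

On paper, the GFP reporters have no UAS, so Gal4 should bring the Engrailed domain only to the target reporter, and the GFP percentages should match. Before booking on that basis, I should ask whether the fusion could change the cell types themselves. That would be a real concern with a dominant-negative version of a factor that guides retinal development. It would repress that factor's genes, and the resulting changes in fate or differentiation could move reporters it never bound. Here the DNA-binding domain is from yeast Gal4, which has no regulatory program in chick retina to block. Direct repression would be a concern if UAS sites sat beside the GFP enhancers, but they belong to a different reporter.

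That leaves nonspecific effects of expressing the Engrailed domain, and the equal, modest doses should keep those small and similar in both arms. Scoring within the marker-positive population also allows for differences in how many cells were electroporated.

I expect the target reporter to fall with the fusion while the GFP percentages stay about the same, apart from ordinary variation among explants. I would keep equal slots for the two effectors, with their length set by how rare each reporter's positive cells are.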